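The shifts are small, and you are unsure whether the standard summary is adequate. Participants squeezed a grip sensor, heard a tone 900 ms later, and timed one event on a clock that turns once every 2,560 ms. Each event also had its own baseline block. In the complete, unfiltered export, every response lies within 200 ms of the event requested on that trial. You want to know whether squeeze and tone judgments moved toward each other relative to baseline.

Small inward shifts deserve suspicion when some responses could be reports of the wrong event. Such errors move each mean by about their frequency times the delay, so at 900 ms even one in a hundred would add roughly 9 ms. Where responses fall near the other event, or the two events' distributions overlap, you would compare false-report, null and causal-inference models person by person.

Your export settles this. A report of the other event would sit about 900 ms from its target, yet no response is more than 200 ms away, and nothing has been filtered out. Wrong-event reports are not contributing to these means. Use the standard analysis.

1. Calculate each trial's judgment error as reported time minus the actual time of the requested event. Positive errors are then late judgments.

2. Average the errors for each participant in all four conditions: squeeze alone, tone alone, squeeze when paired, and tone when paired.

3. Subtract the matching baseline mean from each paired mean. This removes that person's constant bias in timing each kind of event.

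4. Read the signs. A positive squeeze shift and a negative tone shift mean that the judgments approached each other. Keep the two separate, since one can move without the other.

5. Estimate each group shift with a confidence interval, and test it against zero using one value per participant. If an interval includes zero, say which effect sizes remain plausible.

6. Report both shifts, the delay, the trial counts and the range of raw errors. The range lets readers see for themselves that the events were not mixed up.

If the shifts are reliably inward, conclude that the timing judgments moved toward each other. You do not need a mixture fit or any exclusions for false reporting to support that conclusion.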